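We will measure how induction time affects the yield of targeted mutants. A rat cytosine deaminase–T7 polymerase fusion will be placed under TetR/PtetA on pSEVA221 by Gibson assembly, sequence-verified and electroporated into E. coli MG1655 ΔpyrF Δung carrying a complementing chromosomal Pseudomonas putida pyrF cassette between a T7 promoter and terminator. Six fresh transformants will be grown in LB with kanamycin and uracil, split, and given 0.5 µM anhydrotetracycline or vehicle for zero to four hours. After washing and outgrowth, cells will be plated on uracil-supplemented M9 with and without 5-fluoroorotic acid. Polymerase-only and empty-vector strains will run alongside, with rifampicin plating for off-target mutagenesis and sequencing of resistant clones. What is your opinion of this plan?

Let's follow a mutation from its creation to a colony. The fusion transcribes from the T7 promoter and deaminates exposed cytosines. Repair would normally remove many of the resulting uracils, but deleting ung lets them become transitions. Cells that lose PyrF activity then survive 5-fluoroorotic acid, with no native copy to mask the loss.

Selection would fail if pyrF expression depended entirely on the induced polymerase, since unmutated cells would become resistant after washout. But the cassette complements the deletion in the recipient strain, which implies expression without the fusion, and the empty-vector plates would plainly expose any lack of sensitivity. New mutants could also die because they retain working enzyme, but the outgrowth allows chromosomes to segregate and that enzyme to dilute. Uracil in the broth and plates supports the new auxotrophs, limiting their disadvantage.

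Leaky expression is another concern, because mutants arising before induction could swamp the time course. Here we have TetR repression on a low-copy plasmid and fresh transformants, while the zero-hour and vehicle samples measure each culture's background. Some fusion protein will remain active after washing, so editing won't stop sharply. That would complicate an absolute mutation rate, but we are asking what yield follows a given induction time. Nonselective plates account for differences in viable cell numbers.

Finally, resistance might reflect heavy transcription or genome-wide deamination, particularly without Ung. The polymerase-only strain addresses the first, and rifampicin plating tracks the second. Sequencing then shows whether resistant clones carry the expected C-to-T or G-to-A changes in the cassette.

We should go ahead as planned. The risk of a misleading time course looks low, and we can be fairly confident that it will show how induction time affects the yield of selectable pyrF mutants.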